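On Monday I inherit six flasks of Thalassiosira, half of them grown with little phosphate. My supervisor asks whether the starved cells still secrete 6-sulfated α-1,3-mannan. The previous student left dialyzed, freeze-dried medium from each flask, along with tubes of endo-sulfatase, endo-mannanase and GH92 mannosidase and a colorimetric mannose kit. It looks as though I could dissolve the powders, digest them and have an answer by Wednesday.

Run the redissolved powders over an anion exchanger before adding any enzyme. That is my first job, because dialyzed exudate can silence perfectly good enzymes, and I could mistake the resulting blank for halted secretion. I will try washing at 1.35 M NaCl, collecting at 2.5 M and desalting. I must also order an exo-acting mannose-6-sulfate sulfatase, as the kit would otherwise miss most of the product. Any blank stays inconclusive until the purified fraction recovers a spike of pure mannan about as well as buffer does.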